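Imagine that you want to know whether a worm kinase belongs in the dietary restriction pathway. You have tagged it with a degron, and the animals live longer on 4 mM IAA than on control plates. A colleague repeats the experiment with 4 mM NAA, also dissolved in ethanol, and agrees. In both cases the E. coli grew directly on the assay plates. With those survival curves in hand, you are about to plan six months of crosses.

Both treatments put a concentrated free acid and ethanol under growing bacteria. Either can leave less food than water-dissolved K-NAA, the potassium salt, so switching to NAA has not excluded underfeeding. Form and solvent are variables even when the active ion is identical. The evidence is limited, so compare identically seeded lawns yourself, and equalize food if they differ. Before crossing anything, pilot lifespan on both K-NAA and IAA, starting at 1 mM, with matched solvent controls and untagged worms. You need both because their phenotypes can differ, and neither consistently wins.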